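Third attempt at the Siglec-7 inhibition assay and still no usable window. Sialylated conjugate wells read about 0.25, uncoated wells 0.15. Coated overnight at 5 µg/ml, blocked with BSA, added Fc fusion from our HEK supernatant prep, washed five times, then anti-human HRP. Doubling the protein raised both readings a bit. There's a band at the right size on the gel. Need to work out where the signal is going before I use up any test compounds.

My best bet is that individual Fc fusion dimers bind too weakly to survive five washes. Precomplex the Siglec-7-Fc at 2 to 5 µg/ml with the anti-human Fc HRP, starting at about 2:1 by mass, for 30 to 60 minutes. Add that in one step and wash three times quickly.

Next is masking, since HEK-made Siglec-7 carries sialic acids that can occupy its own binding site. Treat some with sialidase, then repurify on protein A so the enzyme can't strip your coating. Purifying also removes competing sialoglycoproteins if you're using crude supernatant. A band of the right size doesn't establish activity.

The third possibility is the conjugate. Siglec-7 prefers alpha-2,8 disialyl ligands such as GD3 and binds simple alpha-2,3 structures poorly. It may also be coating badly, so capture it on streptavidin if it's biotinylated.

Run one plate comparing sequential and precomplexed detection, each with untreated and sialidase-treated protein, on your conjugate, a GD3-type conjugate and uncoated wells. Add wells coated directly with the fusion to check detection, and commercial Siglec-7-Fc if available. If only the commercial protein works, remake yours, ideally in sialylation-deficient cells.

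Hold the compounds until you have about fivefold signal over background that disappears when you desialylate the coating. If plates stay flat, try flow cytometry on GD3-positive cells. If the cells bind, try the plate at 4°C and with the glycan on another carrier (albumin instead of polyacrylamide, or the reverse), since even a well-coated glycan may be presented in a way your protein can't bind.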